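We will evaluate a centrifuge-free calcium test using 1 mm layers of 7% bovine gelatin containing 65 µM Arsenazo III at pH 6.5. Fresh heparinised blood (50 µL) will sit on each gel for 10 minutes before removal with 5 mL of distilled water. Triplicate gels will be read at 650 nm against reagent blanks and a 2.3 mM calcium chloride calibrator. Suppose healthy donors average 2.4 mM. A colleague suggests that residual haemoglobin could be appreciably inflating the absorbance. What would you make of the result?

The gelatin acts as both filter and reagent layer. Calcium diffuses in from the plasma and forms a complex with Arsenazo III that absorbs strongly at 650 nm, while red cells are far too large to enter and stay on the surface. With 65 µM dye and a 1 mm path, the calcium signal should be roughly 0.1 to 0.2 absorbance units.

For haemoglobin to inflate that appreciably, a good deal would have to remain, because its strong bands lie near 415 and 540 to 580 nm and it absorbs only weakly at 650 nm. As a rough estimate, even a continuous 10 µm film of whole blood holds only enough haemoglobin to absorb about 0.001 when oxygenated, and less than 0.01 when fully deoxygenated. The residue here should be much smaller. Fresh heparinised blood undergoes little lysis in ten minutes, and the rinse is a hundred times the sample volume. Distilled water can burst cells, but it carries their contents away at the same time, leaving a protein of this size little opportunity to diffuse into the gel. The reagent blank would not correct for haemoglobin, but there should be very little to correct, probably under 1% of the signal.

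I would therefore attribute the colour to calcium from the blood. The mean of 2.4 mM lies within the usual total plasma calcium range of about 2.2 to 2.6 mM, and its small excess over the calibrator is no sign of interference, since healthy donors have no reason to average exactly 2.3 mM. This is the expected result for these donors, and residual haemoglobin gives no grounds for correcting it or adding a centrifugation step.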